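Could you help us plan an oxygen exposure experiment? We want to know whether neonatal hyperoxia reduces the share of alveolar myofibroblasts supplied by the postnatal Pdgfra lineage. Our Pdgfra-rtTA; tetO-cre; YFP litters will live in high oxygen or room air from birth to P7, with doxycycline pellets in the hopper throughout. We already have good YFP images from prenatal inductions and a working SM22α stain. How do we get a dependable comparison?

Dose the pups themselves before the cages enter the chambers. At P0, give both groups doxycycline at 100 mg/kg intraperitoneally, and keep all nursing dams on 625 mg/kg pellets through P7. Pellets alone reportedly label far fewer cells, probably because little drug passes through milk. Missed cells would shrink the lineage's apparent share, and unequal nursing could then resemble an oxygen effect.

The size of the benefit is undocumented. Before comparing myofibroblast contributions, confirm that YFP marks a similarly high fraction of PDGFRα-positive cells in both groups and is rare in undosed controls.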